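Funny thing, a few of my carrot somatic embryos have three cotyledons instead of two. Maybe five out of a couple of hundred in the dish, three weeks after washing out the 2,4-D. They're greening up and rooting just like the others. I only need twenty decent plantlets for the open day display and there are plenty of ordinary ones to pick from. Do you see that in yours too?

I don't have cultures of my own, but extra cotyledons are well known in carrot somatic embryos, and five in a couple of hundred is nothing to worry about. Cotyledons form where auxin accumulates around the embryo's tip, and that spacing is less precise in culture than in a seed. They usually grow into ordinary plants.

For the display, pick about thirty with good roots and a visible shoot tip so that you have spares, and give them room on fresh hormone-free medium. Keep the vessels closed and out of direct sun on the day, as the plantlets wilt quickly.

You could take one of the three-cotyledon ones along too, and see whether visitors can spot it.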